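Under 590 nm two-photon light, fixed nuclei stained with DAPI fade no more steeply than the square of laser power. Many other dyes follow the cube, and the difference is unexplained. Anyone applying their rule overestimates DAPI's fading at high power, because a calibration projects its original subjects onto whatever comes next.

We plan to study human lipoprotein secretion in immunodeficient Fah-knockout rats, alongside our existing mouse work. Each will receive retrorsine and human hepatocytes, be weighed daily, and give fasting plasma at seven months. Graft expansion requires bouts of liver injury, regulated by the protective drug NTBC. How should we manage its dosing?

Our version of the cubic rule is the mouse practice of restoring NTBC after weight loss, although here the error understates the damage. Unprotected rats die in roughly ten days, far sooner than mice, and waiting would forfeit most of the cohort. Their weight cannot be trusted to signal liver injury, so set the duration beforehand.

1. Maintain rats on 5 mg/L NTBC.
2. One week before transplantation, start repeating seven days at 0.2 mg/L and four at 5 mg/L. For a new colony, first test this without transplants.
3. Rescue sooner if weight or clinical signs demand it.
4. Write each change on the cage card and never delay it, as nine-day bouts kill around half.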